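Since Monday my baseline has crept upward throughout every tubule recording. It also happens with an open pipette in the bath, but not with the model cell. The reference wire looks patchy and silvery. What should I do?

Rechloride or replace the reference wire. Silvery patches mean it has lost its silver chloride coating, so its potential drifts. The stable model cell clears the amplifier, and drift with an open pipette clears the tubule.

Rub the wire clean with fine abrasive paper, rinse with ethanol and water, and stand it in household bleach for 15 to 30 minutes, until evenly dark grey. Keep bleach off the solder joint and rinse well. Alternatively, make it the anode in 0.1 M HCl at about 1 mA until coated. Do the pipette wire too, since changing pipettes scrapes it.

Let the wires settle in saline, then watch an open pipette in zero-current mode for ten minutes. Drift should be no more than about 1 mV.

If it persists, check for bath solution touching bare silver or solder, then clean and dry the holder and connectors to remove salt. Replace the agar bridge if you use one. Failing that, fit a sintered Ag/AgCl pellet, which lasts much longer. If you change bath chloride during experiments, connect the reference through a 3 M KCl agar bridge.

Flag the recordings made since Monday, because their holding and reversal potentials may be off.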